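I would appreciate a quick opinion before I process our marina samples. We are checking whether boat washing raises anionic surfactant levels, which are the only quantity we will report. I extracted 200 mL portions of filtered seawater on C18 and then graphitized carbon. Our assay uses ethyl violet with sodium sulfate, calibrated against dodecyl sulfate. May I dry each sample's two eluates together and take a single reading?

Drying eluates together is common, and its weakness appears when you measure cationics or nonionics with dyes: anionics hide the former, and cationics inflate the latter. Those measurements call for separate extracts. You are measuring only anionics, though, and ethyl violet with sodium sulfate tolerates the other classes, so go ahead. Redissolve the combined residue in a measured volume, assay it against a procedural blank, and multiply the concentration by extract volume over 200 mL. That tolerance rests on few model surfactants, but your routine mixed-standard recovery check can confirm it.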